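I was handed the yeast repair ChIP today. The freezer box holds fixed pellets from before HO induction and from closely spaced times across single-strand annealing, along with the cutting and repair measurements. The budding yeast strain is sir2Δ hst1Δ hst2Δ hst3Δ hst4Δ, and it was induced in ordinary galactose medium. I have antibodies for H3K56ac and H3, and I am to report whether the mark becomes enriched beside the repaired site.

A quick plot of H3K56ac over input would confuse returning nucleosomes with increased acetylation, so I need the usual H3 normalization. Do I also need fresh cultures? In wild-type yeast, sirtuins appear to erase this mark at a repaired break before it accumulates, and seeing a rise takes nicotinamide. But this strain lacks all five sirtuins. That route of removal is gone, and the pellets I have will do.

I will precipitate both targets from each chromatin sample and run qPCR near the cut and at an uncut locus. Then I will divide H3K56ac IP/input by H3 IP/input, compare with the preinduction value, and line up each locus with the repair curve.

A rise restricted to the break will mean local enrichment. A flat ratio will mean no detectable enrichment over this strain's starting level, which I expect to be high already. I will show total H3 alongside it, since that tells me whether nucleosomes came back. I can start lysing tomorrow morning.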